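On a quick reading, equal aggregate sizes in two yeast strains would tell me that a mutation in the prion protein Sup35 does nothing. I could be wrong, because the tagged fragment used to track the aggregates can cancel the mutation's effect. It possibly recruits the machinery that splits them.

My plant reading runs the other way. Frequent flashes for measuring chlorophyll fluorescence can inhibit Arabidopsis kept cold and bright, perhaps by overloading leaves whose repair is slowed, so the cold looks more damaging than it is. What I take from both is that a readout can change the size of the effect I'm trying to estimate.

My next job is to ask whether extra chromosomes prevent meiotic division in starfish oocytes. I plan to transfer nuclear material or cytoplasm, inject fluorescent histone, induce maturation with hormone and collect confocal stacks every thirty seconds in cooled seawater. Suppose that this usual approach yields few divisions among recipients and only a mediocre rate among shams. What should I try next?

I would have seen both groups only while probing them. A manipulation can change how much probing a cell will stand, and then the control no longer measures the probe's full cost. My stacks are the counterpart of the fragment and the flashes, and my transfer is the counterpart of the mutation and the cold. Those cases can't give me a direction, but sparse evidence from immature mouse oocytes points to exaggerated arrest. If that holds in starfish, I could spend months seeking the basis of a block that my microscope helped to cause.

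More identically filmed shams wouldn't settle it, and their mediocre rate would be extra reason to step away from the camera. I'll split each female's recipients and shams into imaged and unimaged dishes, matching injections, temperature and hormone timing. I'll count polar bodies in all four together, then fix the cells to check segregation. Any deficit in the unimaged pair can be assigned to the transfer. If it is convincingly absent, I'll hold oocytes on the stage in darkness to tell chamber from light, adjust accordingly and test for recovery.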